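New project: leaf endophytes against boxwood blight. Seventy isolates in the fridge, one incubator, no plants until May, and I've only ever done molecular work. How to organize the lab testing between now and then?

I'd aim for five to eight candidates by May, chosen mainly on detached leaves, since inhibition on agar predicts plant protection poorly.

Spend the first month practicing culture work with a mycologist, purifying the isolates and freezing stocks in 15 to 20% glycerol at −80 °C. Sequence ITS or 16S, and drop likely plant or human pathogens. Request two virulent Calonectria pseudonaviculata strains now, as permits can take months and strains can differ in sensitivity.

In month two, run dual cultures against both on potato dextrose agar at 23 °C, which should suit nearly everything. Place the partners 4 cm apart, giving the slow pathogen about five days' head start. Test 20 isolates per batch in triplicate, and measure weekly. Always include pathogen-only controls and a non-antagonistic isolate, since even inactive neighbors reduce growth.

Colony size won't reveal killing, so finish by moving a pathogen plug from every plate to fresh agar. Compare regrowth with controls after two weeks. None suggests killing, unless the endophyte grew out too. Meanwhile, practice producing conidia, often the fiddliest step.

Then beg unsprayed clippings from a healthy, susceptible hedge and test about 20 diverse isolates, including killers, strong inhibitors and some weak ones, since any might protect best. Apply each to ten leaves, challenge the undersides two days later with roughly 20,000 conidia per mL, and score lesions after a week in humid boxes on the bench. Include water, pathogen-only and endophyte-only controls, and autoclave all waste. If clippings are unavailable, test culture filtrates against spore germination.

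Repeat the best ten, and keep April for growing inoculum. Order your plants early, asking for no recent fungicide sprays.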